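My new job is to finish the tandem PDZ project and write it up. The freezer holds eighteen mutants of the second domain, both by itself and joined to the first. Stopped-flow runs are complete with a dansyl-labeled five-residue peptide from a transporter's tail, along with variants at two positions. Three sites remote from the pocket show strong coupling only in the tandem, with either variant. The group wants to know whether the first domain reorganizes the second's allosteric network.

I can't credit the first domain yet. Both variants share one tiny labeled peptide, and remote couplings can vanish with a longer one that binds just as tightly. That experiment belongs in this paper.

I'll extend the tail to about fifteen native residues and rerun the same cycles in both constructs, covering those three sites and some near-zero controls. At each length I'll take tandem minus isolated coupling, with propagated errors. Gaps that remain above roughly 0.2–0.3 kcal/mol support a neighbor effect. Any that close I'll describe as particular to the pentapeptide complex.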